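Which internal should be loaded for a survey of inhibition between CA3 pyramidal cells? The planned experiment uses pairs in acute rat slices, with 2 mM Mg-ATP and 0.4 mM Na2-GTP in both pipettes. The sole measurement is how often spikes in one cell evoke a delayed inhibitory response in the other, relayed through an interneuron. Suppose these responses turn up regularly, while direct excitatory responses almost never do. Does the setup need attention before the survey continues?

No repair is needed for this measurement.

The scarcity of direct excitation is expected. In acute rat CA3 slices, an internal containing ATP and GTP masks most connections from one pyramidal cell to another, so that fewer than 1% of pairs show one. Leaving out both nucleotides raises this to around 4%, itself a lower bound. That change is the right fix whenever the goal is to count direct excitatory connections.

Check what your survey actually counts. Its only endpoint is disynaptic inhibition, which in this preparation is about equally common with and without the nucleotides. Switching would therefore do little for your count, and nucleotide-free solutions can make responses run down.

Evoke spikes in one cell, identify the delayed inhibitory responses in its partner by your usual criteria, and divide the positive pairs by all pairs tested. State the solution in your methods. Do not use the incidental excitatory tally to describe wiring, because healthy inhibition does not show that direct connections are being detected. Keep the standard internal and carry on with the survey.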